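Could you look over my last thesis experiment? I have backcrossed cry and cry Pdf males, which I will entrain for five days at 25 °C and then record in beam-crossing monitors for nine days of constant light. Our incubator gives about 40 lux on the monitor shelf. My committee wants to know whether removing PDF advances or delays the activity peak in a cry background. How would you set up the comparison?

Add brighter conditions before you start. At 40 lux you may well see a delay, yet the same double mutant can look advanced in bright light, because its phase depends on intensity while cry controls stay nearly fixed.

Use roughly 30, 300 and 1,000 lux, with about 30 males per genotype at each. Fit each male's peak on day two, since these rhythms fade within about five cycles. Subtract the control circular mean from the mutant's, wrapping to ±12 hours. Repeat the series, and give your committee one direction only if the sign holds throughout.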